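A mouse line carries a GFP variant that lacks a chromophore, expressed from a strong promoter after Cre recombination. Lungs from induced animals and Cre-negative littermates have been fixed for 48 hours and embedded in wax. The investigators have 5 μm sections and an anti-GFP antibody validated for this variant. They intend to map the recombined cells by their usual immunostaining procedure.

Direct signal is roughly protein amount × brightness per molecule × fraction surviving processing. With plentiful TagGFP2 or mScarlet, the first term can offset a small third term, which justifies viewing dewaxed sections before staining. Survival varies among laboratories and needs checking against antibody-stained positive tissue.

Here, however, the protein has no chromophore. The second term is zero, so the product is zero at any expression level. Antibody binding depends on epitopes, which this variant retains. The investigators should therefore immunostain as intended, using the Cre-negative lungs to judge background.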